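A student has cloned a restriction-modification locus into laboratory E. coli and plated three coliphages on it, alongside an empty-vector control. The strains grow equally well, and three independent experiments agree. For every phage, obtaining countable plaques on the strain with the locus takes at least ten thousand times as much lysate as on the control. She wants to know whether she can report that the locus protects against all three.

Start with what produces a plaque. Suppose a lysate contains N infectious particles per milliliter, each with probability p of founding a visible plaque on a given lawn. The measured titer is T = N × p. Both lawns receive the same lysate, so N cancels:

Efficiency of plating = T(defense) / T(control) = p(defense) / p(control).

Now consider how p depends on the progeny released per infection. A defense can lower that yield while leaving enough for nearly every plaque to appear. The ratio then stays near one despite real protection. This is why weak or negative plating results, and rankings of homologs, call for measuring phage multiplication in liquid.

Here, however, every phage needs at least ten thousand times as much lysate, so every ratio is 0.0001 or less. The defense has plainly changed p, and no apparent negative remains in which protection could be hiding.

She should calculate the ratio for each experiment, report its mean and uncertainty on a log scale, and conclude that the locus protects against all three phages.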